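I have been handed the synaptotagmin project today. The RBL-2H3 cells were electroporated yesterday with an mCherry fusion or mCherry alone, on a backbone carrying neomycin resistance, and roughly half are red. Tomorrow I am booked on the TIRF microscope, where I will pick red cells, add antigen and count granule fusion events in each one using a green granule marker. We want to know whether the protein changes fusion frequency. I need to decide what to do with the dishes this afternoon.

Does it matter that half my cells are not red? It would if I were collecting supernatant, since their secretion would be pooled with that of the transfectants and shrink any difference. I would then add G418 today, at 0.6 mg/ml for 24 hours, to thin them out. But every event I count will belong to a cell I have chosen for its mCherry signal, so untransfected cells never enter my average. I will simply sensitize with IgE overnight, image as booked and compare events per cell per minute between constructs.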